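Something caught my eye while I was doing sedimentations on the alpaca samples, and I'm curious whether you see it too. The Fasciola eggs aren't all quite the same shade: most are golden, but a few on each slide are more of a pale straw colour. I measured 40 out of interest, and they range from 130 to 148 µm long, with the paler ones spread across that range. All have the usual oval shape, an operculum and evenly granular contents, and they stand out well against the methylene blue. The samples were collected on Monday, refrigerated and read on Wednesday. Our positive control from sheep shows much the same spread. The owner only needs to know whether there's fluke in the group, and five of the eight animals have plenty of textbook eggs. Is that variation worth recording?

Only as a brief line on the worksheet. Shades from pale straw to golden are normal for Fasciola eggs, and yours have the right size and structure, with the same spread in the control. Report the group as fluke positive, with eggs in five of eight, and suggest the owner speaks to their vet promptly about treating the group, since alpacas tolerate fluke poorly and the other three may also be infected.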